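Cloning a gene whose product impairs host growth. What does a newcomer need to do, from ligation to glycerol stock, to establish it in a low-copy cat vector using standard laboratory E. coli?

Keep the gene switched off and minimise growth, because inactive mutants outgrow correct clones.

1. Choose a repressible promoter and suitable recA host, such as lac with JM109 or pBAD with TOP10.
2. Ligate 50 ng of vector with a threefold molar excess of insert, alongside a vector-only control.
3. Transform and recover in SOC for 90 minutes at 30 °C.
4. Plate on LB with about 10 µg/ml chloramphenicol (check this stops untransformed cells) and 0.5% glucose, without inducer. In pSU-type vectors, higher doses can select for the host's mobile element IS10 inserted upstream of cat, probably by boosting resistance. Allow up to two days at 30 °C.
5. Screen by colony PCR, including small colonies, which are often correct.
6. Grow positives once in the same medium, freeze some in 15% glycerol at −80 °C and miniprep the rest.
7. Sequence the whole plasmid (IS10 adds 1.3 kb), keep verified stocks and streak afresh for each experiment.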